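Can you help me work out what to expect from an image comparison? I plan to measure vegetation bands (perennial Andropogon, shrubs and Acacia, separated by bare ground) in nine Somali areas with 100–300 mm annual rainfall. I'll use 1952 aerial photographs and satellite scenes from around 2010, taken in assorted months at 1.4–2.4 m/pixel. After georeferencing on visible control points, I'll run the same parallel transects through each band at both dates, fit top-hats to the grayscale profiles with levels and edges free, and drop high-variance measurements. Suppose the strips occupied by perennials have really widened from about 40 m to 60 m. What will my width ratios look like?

Your bands will span roughly 17–29 pixels at 40 m and 25–43 pixels at 60 m, so the widening amounts to about 8–14 pixels. Blur or an error of a pixel or so at each edge will add scatter, but is small beside that change. A modest georeferencing offset mostly shifts a band's position without altering its width, and crossing a band obliquely lengthens both measurements by the same factor, provided its orientation is stable.

The assorted months deserve more thought, because rain can bring up annuals along the margins, while drought can bleach the grass. To cancel or double your signal, though, season would have to move the apparent edges by a combined 20 m, consistently across scenes. Shrubs, Acacia, dormant tussocks and litter remain in place through the dry season and generally still contrast with bare ground. Season should therefore mainly change how dark a band looks, which your freely fitted levels absorb, along with much of the difference between film and satellite response. A green fringe could shift the edges by a few metres in a particular scene, but a shared 20 m bias across nine areas imaged in different months is unlikely. Dropping high-variance measurements will also remove many poorly defined bands, although it won't remove a uniform bias within a scene.

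You should expect ratios of recent to 1952 width centred near 1.5. As a rough guide, an error of 3–5 m in each width would put most individual ratios between about 1.3 and 1.7, with some differences among areas. The widening should be clearly visible with the method you describe.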